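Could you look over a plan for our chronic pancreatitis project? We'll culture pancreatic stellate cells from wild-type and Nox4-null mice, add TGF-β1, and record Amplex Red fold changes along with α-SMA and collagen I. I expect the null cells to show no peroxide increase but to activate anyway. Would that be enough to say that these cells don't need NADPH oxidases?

A quick claim of independence would confuse needing NOX4 with needing any oxidase. In cultured human liver stellate cells, NOX1 can sustain activation after NOX4 loss without rising in expression, and basal peroxide can be higher. Findings vary between labs even there, so for mouse pancreas this is a reason to check.

Use vehicle or 2 ng/mL TGF-β1, reading peroxide at 24 hours and markers at 48 hours. Compare H₂O₂ / (mg protein × hours) across genotypes, because your fold changes would erase any baseline difference.

Find out which oxidases are present by RT-qPCR and immunoblot, and keep the unchanged ones as candidates. Then transiently silence NOX1, or whichever you detect, in both genotypes. Include scrambled controls and verify protein loss.

If only combined depletion impairs induction, confirm the redundancy with knockdowns in wild-type cells and a second line. Peroxide that remains high suggests a further source. Leave independence out of your conclusions unless the markers still rise with peroxide low.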